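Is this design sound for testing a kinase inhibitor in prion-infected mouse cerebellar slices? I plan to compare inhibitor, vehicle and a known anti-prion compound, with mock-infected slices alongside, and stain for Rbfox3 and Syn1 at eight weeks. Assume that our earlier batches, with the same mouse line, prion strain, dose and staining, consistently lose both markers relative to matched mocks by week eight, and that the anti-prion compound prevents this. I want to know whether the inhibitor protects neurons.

A protective effect can be measured only when untreated infected slices have lost signal compared with uninfected slices of the same age. That requirement causes trouble when people carry a short schedule over to wild-type CD1 cerebellar slices with RML. There, prion load plateaus near day 77, but neuronal and synaptic loss becomes detectable only around day 140. Someone starting that work needs a pilot extending to 24 weeks.

On your assumption, you already have what such a pilot would supply. Your own line, strain and dose give a repeatable deficit at eight weeks, and your reference compound prevents it. You can run the experiment in the usual way.

1. Keep the mouse line, inoculum dose and culture conditions the same as in your earlier batches, since your timing rests on them.
2. Distribute slices from each preparation across all four groups, so that differences between preparations do not masquerade as drug effects.
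3. Give the mocks uninfected brain homogenate, and match the vehicle and feeding schedule across groups.
4. Fix every group at week eight and stain them together.
5. With the sample identities hidden, measure the area positive for Rbfox3 and Syn1 in the granule layer. Averaging three fields gives you one value per slice for each marker.
6. Confirm that the infected vehicle group falls below the mocks and that the reference compound rescues it, as you would for the controls in any run.
7. Compare the inhibitor with the infected vehicle group, accounting for preparation, and report how much of the deficit it prevents.

You would need to revisit the timing if you changed the line, strain, dose or brain region. For this experiment, longer culture would add months of feeding to obtain a deficit you already have. Keep your eight-week endpoint and test the inhibitor.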